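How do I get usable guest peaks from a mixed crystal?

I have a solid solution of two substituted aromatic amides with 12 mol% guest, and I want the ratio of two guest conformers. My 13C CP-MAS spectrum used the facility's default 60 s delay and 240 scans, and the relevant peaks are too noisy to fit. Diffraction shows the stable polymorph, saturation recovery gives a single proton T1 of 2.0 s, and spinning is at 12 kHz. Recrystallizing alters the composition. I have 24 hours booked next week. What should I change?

Shorten the delay and collect more scans on the same rotor.

Weak guest peaks call for special preparation when the proton T1 runs to hundreds or thousands of seconds, since a day then yields very few scans. In that situation, dry ball-milling with a little anhydrous copper(II) chloride can make the measurement practical. Your T1 is 2.0 s, with no slow component, so ordinary averaging will work efficiently. Doping would gain little, and it could broaden the lines or disturb the ratio you want.

Here is how I would use the booking.

1. Change the recycle delay to 1.3 × T1, or 2.6 s. Your protons are essentially fully recovered after 10 s, so most of the default minute is wasted.
2. Make sure that the probe can tolerate your decoupling power and acquisition time at that repetition rate.
3. Tune the probe, then adjust the cross-polarization match and decoupling using a strong host resonance. Narrower lines will make the overlap easier to resolve.
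4. Record about 30,000 scans, stored as several separate files. This takes around 22 hours. The expected improvement in signal-to-noise is √(30,000/240), multiplied by about 0.73 for incomplete recovery, which comes to roughly eightfold.
5. Fit the signals from the same carbon in each conformer. Spin diffusion normally gives a homogeneous solid solution one shared proton T1, so the shorter delay should not favour either. Their cross-polarization efficiencies can still differ, so try a second contact time when you can.
6. Estimate the uncertainty by fitting subsets of the files and varying the baseline and linewidth assumptions. If you have a suitable single crystal, compare the answer with its refined occupancies.

If the fit remains ambiguous once the noise is low, the remaining limit is probably resolution. Look for a better separated carbon or ask for time at a higher field.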